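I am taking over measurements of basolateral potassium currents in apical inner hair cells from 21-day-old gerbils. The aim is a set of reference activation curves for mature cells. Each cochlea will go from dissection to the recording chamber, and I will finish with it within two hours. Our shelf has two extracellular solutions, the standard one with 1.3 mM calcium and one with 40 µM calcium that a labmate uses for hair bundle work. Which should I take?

My first thought is whether calcium could cost me the fast BK current. That problem arises when explants from young post-hearing gerbils spend days in millimolar calcium. The resting transducer current, which helps maintain BK current, is suppressed, and BK current is gone by about day 5. A large, slow current remains and hides the change. Culturing at about 40 µM calcium delays that loss.

My tissue will be out of the animal for two hours at most. There is no culture period in which this regression could develop, and acute cells like mine are the reference against which cultures are judged. Standard calcium is right for recording their basolateral currents, so the other bottle would solve no problem that I have.

I will run the normal voltage steps, reading BK current early, at 0.7 ms, with the value near −25 mV as my summary measure. I will take the slow current later in each step and check series resistance as always. I am using the 1.3 mM solution.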